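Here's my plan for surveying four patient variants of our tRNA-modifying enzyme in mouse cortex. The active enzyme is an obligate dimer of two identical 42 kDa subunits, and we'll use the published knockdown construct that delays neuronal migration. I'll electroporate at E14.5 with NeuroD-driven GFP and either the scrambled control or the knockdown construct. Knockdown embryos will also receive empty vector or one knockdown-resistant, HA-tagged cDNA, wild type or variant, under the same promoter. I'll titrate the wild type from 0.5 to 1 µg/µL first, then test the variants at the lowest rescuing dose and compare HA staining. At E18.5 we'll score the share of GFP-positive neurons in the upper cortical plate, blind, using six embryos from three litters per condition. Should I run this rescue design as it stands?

I need a failure to rescue to reflect the variant, and a successful rescue to mean something, so I'll look at what could break either reading.

The dimer is my first concern. Knockdown leaves some endogenous subunit, which a variant could bind. If that poisons the remaining enzyme, migration may be worse than with empty vector, but the variant would still correctly score as defective. Could mixed dimers instead hide a defect? Their number is limited by the depleted endogenous pool, so substantial rescue that way seems unlikely if the knockdown is strong enough to delay migration. I couldn't assign a mechanism from this assay, but a survey doesn't need to.

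The NeuroD promoter restricts expression mainly to cells that have begun differentiating. If the knockdown acts earlier, in progenitors, the cDNA might arrive too late. The wild-type titration tests exactly that before any variants are used. It also tests whether the HA tag or the silent resistance changes prevent function, and successful rescue argues against an off-target phenotype. Those features are shared by all the cDNAs, so they shouldn't single out a variant.

GFP is also a protein that must be translated, and I am disturbing tRNA modification. Could dim cells drop out of the count? Nothing stated suggests so severe an effect, and the score is the position of labeled cells, which should tolerate modest changes in brightness. Empty vector controls for the added plasmid, blind scoring handles observer bias, and three litters give some protection against differences in staging. Six embryos should reveal clear failures, although subtle ones could be missed.

That leaves overexpression, which can let a partly active variant pass. Using the lowest rescuing dose addresses this, and HA staining will expose grossly different protein levels. The only gap I see is that the titration spans just twofold, so its bottom dose might already be more than enough.

I'm fairly confident the design is sound, and I would run it as planned. If 0.5 µg/µL already rescues fully, I would extend the titration downward before fixing the dose for the variants.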